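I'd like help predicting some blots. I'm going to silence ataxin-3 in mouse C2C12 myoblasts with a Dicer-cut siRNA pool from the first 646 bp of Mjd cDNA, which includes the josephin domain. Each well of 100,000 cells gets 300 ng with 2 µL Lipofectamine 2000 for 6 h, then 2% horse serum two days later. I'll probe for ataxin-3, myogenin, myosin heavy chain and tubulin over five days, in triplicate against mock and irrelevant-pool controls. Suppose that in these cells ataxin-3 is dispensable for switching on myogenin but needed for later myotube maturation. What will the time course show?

Each band reports the amount of a protein averaged over the culture. Myogenin marks entry into differentiation, while myosin heavy chain accumulates as cells mature. If ataxin-3 had no role, its band would fade while both markers followed the controls.

Silencing of Josd1 or Josd2 could in principle mimic a maturation defect. However, siRNA cleavage requires near-perfect matching over roughly 19 nucleotides, and these distant relatives share a protein fold with little nucleotide identity. Any chance match would also involve only a small fraction of the diced pool. Substantial cross-silencing is therefore unlikely.

Two things could hide a real effect. Knockdown may wane, since the last sample comes about a week after transfection, but cell-cycle exit in low serum slows siRNA dilution, and the ataxin-3 blot will reveal any recovery. Unfused myocytes also make myosin heavy chain, so a defect confined to fusion could leave that band little changed. Impaired maturation more generally should reduce its accumulation, although probably without abolishing it.

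The expected time course therefore shows ataxin-3 strongly reduced at the serum switch, perhaps recovering partly towards the end. Myogenin should rise over days one to two on essentially the same schedule in all three groups. Myosin heavy chain should appear around days two to three and climb strongly in both controls, but lag and remain lower after silencing, most clearly on days three to five, alongside thinner or fewer myotubes. Tubulin should stay comparable between groups.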